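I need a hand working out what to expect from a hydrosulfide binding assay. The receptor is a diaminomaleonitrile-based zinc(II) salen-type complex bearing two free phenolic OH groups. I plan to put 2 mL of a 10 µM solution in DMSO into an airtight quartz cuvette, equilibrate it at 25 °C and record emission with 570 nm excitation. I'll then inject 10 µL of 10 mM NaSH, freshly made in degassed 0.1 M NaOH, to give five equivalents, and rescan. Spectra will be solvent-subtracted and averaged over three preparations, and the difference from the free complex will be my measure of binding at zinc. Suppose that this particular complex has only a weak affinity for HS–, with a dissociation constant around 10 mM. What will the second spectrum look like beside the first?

The second spectrum will probably look clearly different from the first, but the change will come from the sodium hydroxide, with almost none due to HS– binding at zinc.

Your injection gives about 50 µM hydrosulfide. With a dissociation constant of 10 mM, that occupies only about 0.5% of the complex. Dilution is also 0.5%, so those two effects alone would leave the spectra practically superimposable.

However, the same 10 µL delivers 0.5 mM hydroxide, which is fifty equivalents, into unbuffered DMSO, where hydroxide is a very strong base. That is ample to deprotonate the free phenolic groups, and hydroxide may also coordinate to zinc. The phenols are part of the conjugated chromophore, and converting them to phenolates strengthens charge transfer towards the nitriles. Expect altered absorption, probably red-shifted, and a substantial change in emission intensity, position or both. Whether the signal rises or falls with 570 nm excitation needs measuring. Solvent subtraction won't remove this change, and three preparations will simply reproduce it, making a weak receptor look responsive.

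Inject 10 µL of the same NaOH without NaSH into a matched sample. I would expect it to give nearly the same second spectrum. To measure binding, prepare NaSH without added hydroxide, hold the acidity constant with a suitable noncoordinating buffer, since HS– is itself basic in DMSO, and titrate into the tens of millimolar, with a non-sulfur base as a comparison.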